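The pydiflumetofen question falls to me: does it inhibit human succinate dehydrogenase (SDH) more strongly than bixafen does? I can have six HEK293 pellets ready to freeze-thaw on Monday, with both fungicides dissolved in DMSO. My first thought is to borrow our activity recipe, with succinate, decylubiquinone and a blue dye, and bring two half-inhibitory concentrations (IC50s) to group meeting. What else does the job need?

I need to know how much of the answer comes from the recipe. In freeze-thawed HEK293 cells, supplying decylubiquinone changes the inhibition seen with bixafen. Competition for the quinone site is the probable reason, though unproven. I can't assume pydiflumetofen shifts equally, so a shared mixture doesn't guarantee a fair comparison.

First, I'll set up succinate:cytochrome c reductase, where electrons travel through SDH, native quinone and complex III. My buffer will be 20 mM phosphate at pH 7.5, with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. I'll match uninhibited SDH activity between samples, hold DMSO at 10 µl/ml, add 50 µM oxidized cytochrome c and record at 550 nm. From every slope I'll subtract the rate with 10 mM malonate, which blocks SDH.

Next comes the deciding step. After finding each rough IC50, I'll replicate four reactions: solvent, fungicide at that dose, and both again with 80 µM decylubiquinone. Percent inhibition is 100 × (1 − fungicide rate/matching solvent rate). Unchanged percentages would make added quinone acceptable in this assay. A shift for either compound means I leave it out for both, as I expect to do.

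Then I'll fit full curves, going as high as 500 µM if solubility allows. These IC50s describe the entire pathway, so I'll repeat with 20 mM glycerol-3-phosphate instead of succinate, blanking with the complex III blocker antimycin. If this route around SDH is untouched, I can assign the inhibition to SDH.

If it slows, I'll also measure complex III directly, as decylubiquinol:cytochrome c reductase at one recorded quinol concentration. The two control IC50s can disagree about fivefold either way, so both must lie far above the succinate value before I call SDH the main target. If either comes close, I'll say complex III may contribute.

I'll order cytochrome c today and start Monday with the four-reaction comparison.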